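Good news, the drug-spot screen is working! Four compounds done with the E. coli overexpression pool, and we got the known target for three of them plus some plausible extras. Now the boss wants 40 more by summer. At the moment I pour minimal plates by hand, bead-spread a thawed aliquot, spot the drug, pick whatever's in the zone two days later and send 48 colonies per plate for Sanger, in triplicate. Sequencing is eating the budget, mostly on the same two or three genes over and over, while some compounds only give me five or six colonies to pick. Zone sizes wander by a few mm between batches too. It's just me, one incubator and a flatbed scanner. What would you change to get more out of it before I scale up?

I would replace colony-by-colony Sanger with pooled sequencing, so that repeat winners cost almost nothing extra.

1. Scan each plate, scrape the colonies inside the zone while avoiding the lawn, and freeze some. Miniprep the rest, amplify the inserts with vector primers in as few cycles as possible, and send barcoded replicates for nanopore amplicon sequencing. Pilot this on your four finished compounds.

2. Sequence the pool from a drug-free plate too, and rank genes by enrichment across replicates. Genes that win against unrelated drugs are probably general resistance factors.

3. Two days suits most antibiotics, but give sulfonamides about a week, since resistant cells can stay partly inhibited and appear long after the lawn. The best wait is uncertain, so also keep unfamiliar compounds and empty or sparse zones for a week, bagged against drying. Rescan alongside empty-vector plates, which reveal background growth, and harvest once the library's excess of colonies levels off.

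4. For compounds that stay sparse, try three to five times more cells, or plates at two and four times the MIC for more selective area. Five colonies carrying the same gene may already be your answer.

5. Steady the zones with a measured 25 mL per plate, a level bench, and fixed drying time, inoculum OD and spot volume. Include a reference drug in each batch, after which a few millimetres hardly matters.

6. Freeze enough single-use aliquots from one culture for all 40 compounds, and run five or so a week.

Retransform the top hits and compare them with empty vector, using the same incubation time, to exclude chromosomal resistance. If pooling isn't available, sequence 12 colonies per plate and send more only while new genes keep appearing.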